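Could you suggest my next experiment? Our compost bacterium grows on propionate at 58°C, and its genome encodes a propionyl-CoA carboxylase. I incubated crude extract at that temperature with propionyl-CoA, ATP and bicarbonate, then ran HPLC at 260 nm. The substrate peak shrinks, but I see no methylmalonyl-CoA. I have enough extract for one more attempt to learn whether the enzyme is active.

Use that extract to look for free [¹³C]methylmalonate made from [¹³C]bicarbonate. At 58°C, your thioester may hydrolyze too quickly to accumulate, even if nothing metabolizes it further. Your detector sees the CoA portion, so another HPLC run would miss the released acid.

1. Combine extract with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. Include one tube without ATP and one without propionyl-CoA.
2. Incubate at 58°C, stopping portions at 0, 5 and 10 minutes.
3. Dry them under nitrogen. Avoid hot acid, which can decarboxylate your product.
4. Heat with equal volumes of MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes.
5. Record m/z 289 and 290 by GC-MS, using standards to distinguish methylmalonate from succinate by retention time.
6. Subtract the natural contribution to 290, about 24% of 289, as determined with unlabeled standard.

Label that rises with time and requires both ATP and propionyl-CoA shows that the enzyme is active. Treat the result as qualitative for now.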